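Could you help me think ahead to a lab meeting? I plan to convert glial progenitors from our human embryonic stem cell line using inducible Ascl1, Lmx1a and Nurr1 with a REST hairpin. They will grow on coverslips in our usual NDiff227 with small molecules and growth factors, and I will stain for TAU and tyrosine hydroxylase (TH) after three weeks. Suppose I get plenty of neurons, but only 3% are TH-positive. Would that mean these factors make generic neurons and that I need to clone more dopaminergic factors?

No. A few percent is what these cells and factors normally give in that medium. In B27/Neurobasal without the small-molecule cocktail, the same factors give roughly ten times the TH fraction or more. Total neuron yield is similar, so a coverslip full of neurons says little about whether the medium suits the subtype.

Here is what I would do before any cloning.

1. Transduce one batch and divide it among wells, so that every condition shares the same cells and virus. Give 2 µg/mL doxycycline from day 1 onward.

2. Prepare Neurobasal with B27 without vitamin A (1:50), non-essential amino acids (1:100), L-glutamine (1:100) and penicillin-streptomycin (1:500). Add 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP.

3. On day 3, move your main wells into this medium, with no CHIR99021, SMAD inhibitors or valproate. Copy the whole recipe. CHIR99021 is the chief reason the cocktail lowers TH in this base, but the full gain comes from changing the base as well.

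4. Keep three comparison groups: your usual medium, the new base with the full cocktail, and the new base with the cocktail minus CHIR99021.

5. On day 14, count TH-positive cells and TAU-positive neurons per well, and calculate the share of neurons that carry TH. Save parallel wells for day 21.

Without the cocktail, expect about a fifth of neurons to be TH-positive at two weeks and a third at three weeks, with more dividing cells left in the dish. By then the cultures release dopamine on depolarization, although calling them midbrain neurons would take separate marker evidence.

Present a 3% result as the yield in your current medium. Keep your three factors and the hairpin, and run the next conversion in cocktail-free B27/Neurobasal.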